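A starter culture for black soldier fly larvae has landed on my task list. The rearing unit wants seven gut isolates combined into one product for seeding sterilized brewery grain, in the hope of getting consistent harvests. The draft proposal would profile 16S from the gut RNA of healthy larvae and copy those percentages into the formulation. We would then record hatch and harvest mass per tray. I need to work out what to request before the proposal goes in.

What stands out is that RNA read shares would become inoculum shares. In onion maggots, that produces a community more damaging than no microbes at all, although the same strains are fine in DNA-like ratios. I'll make DNA the default in our proposal.

Nobody has established that preference for soldier flies, and DNA–RNA comparisons are inconsistent across labs. I'll therefore request both profiles from a few shared gut pools, lysed identically, and examine the top and rare taxa at matched depth. Agreement means making one formulation from DNA. Disagreement means trying two at the same total dose, with the density taken from plate counts of grain the larvae feed on.

The readouts need changing too. Hatch can miss a harmful mixture, and tray mass blends the number of larvae with their size. I'll ask for survivor counts and individual weights, plus natural-community trays as the target and germ-free trays to expose outright harm.

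The unit gets the formulation that equals the natural trays in survival and weight. If none manages it, I'll reformulate before we scale up.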